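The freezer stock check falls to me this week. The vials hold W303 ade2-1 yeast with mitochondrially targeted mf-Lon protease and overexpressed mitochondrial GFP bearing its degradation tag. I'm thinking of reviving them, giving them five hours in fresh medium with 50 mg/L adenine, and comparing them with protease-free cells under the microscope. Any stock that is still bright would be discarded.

The ade2-1 allele matters here. These cells cannot make adenine, and their mf-Lon visibly clears the reporter only as the supply runs out. Five hours with abundant adenine would leave good stocks bright, and I'd throw them away.

Instead I'll grow each stock and the protease-free control in minimal medium with amino acids, required supplements, 2% glucose and just 19 mg/L adenine. They get 16–18 hours at 30°C and 180 rpm, with no dilution. Most cells from a working stock will then have lost most of their fluorescence, so that is when I'll score them.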